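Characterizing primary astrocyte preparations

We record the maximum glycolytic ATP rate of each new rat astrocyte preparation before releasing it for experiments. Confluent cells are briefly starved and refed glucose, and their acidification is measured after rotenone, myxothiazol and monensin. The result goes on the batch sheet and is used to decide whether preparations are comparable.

1. Reserve glutamine-only and pyruvate-only wells for every preparation. Cells can produce an acid signal after these drugs without any sugar, and glucose wells alone cannot reveal it.
2. Give them the same starvation, injections and reading times as the glucose wells. The signal may appear only after treatment, so baseline readings are no substitute.
3. Subtract cell-free drift and divide by the buffering power of the relevant medium, because media differ in their pH response. Respiratory acid is zero after full inhibition.
4. Assign one ATP per proton and normalize to protein. Enter the glucose result G, each apparent sugar-free capacity B, and B/G. A ratio near one sixth is plausible, but that is only a planning figure and is not established for astrocytes.
5. Compare batches using both G and the same run's G − B, since a changing background could mimic changing capacity. Keep both values, because subtraction is unvalidated.
6. If acceptance depends on the choice, assay lactate in glucose and glutamine wells over the same interval. Agreement between lactate and acid with glucose argues against subtracting.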